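Fluorine magnetic resonance is meant to tally calcium entering red cells, using peaks from a binder's free and calcium-loaded forms. I read that a third form, also carrying calcium and probably stuck to protein, smears into the baseline at room temperature. Uptake comes out low.

Photoelectron spectroscopy has a similar gap. It tracks excited molecules by ejecting their electrons with a flash, yet can skip a slow intermediate altogether, perhaps because the flash lacks the energy to ionise that state. In both cases, a tidy record omits something present in an unresponsive form.

Now for my own job.

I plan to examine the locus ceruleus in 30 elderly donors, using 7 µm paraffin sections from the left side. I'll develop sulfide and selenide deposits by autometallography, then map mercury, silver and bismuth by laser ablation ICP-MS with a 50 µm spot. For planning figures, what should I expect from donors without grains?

I'm tempted to infer that a substance is missing because one of its forms gives no signal. But sensitivity to that form says nothing about the others. Developable deposits correspond to the visible peaks, and other metal compounds to the smeared one. Ablation includes both, so predicting blanks would understate the number of carriers.

The analogy can't supply a size. That is a rough, thinly supported fact about this nucleus: half or more of grain-free cases show metal, chiefly silver, probably owing to its chemistry. Nor is ablation a complete fix, since it misses traces that stain.

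I'll run both on everyone, score them independently, and leave room for all four outcomes. Where grains and mapped silver coincide, silver is still just a candidate. I'll restain an adjacent section after potassium cyanide treatment. Disappearing grains would support silver, and surviving ones mercury or bismuth.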